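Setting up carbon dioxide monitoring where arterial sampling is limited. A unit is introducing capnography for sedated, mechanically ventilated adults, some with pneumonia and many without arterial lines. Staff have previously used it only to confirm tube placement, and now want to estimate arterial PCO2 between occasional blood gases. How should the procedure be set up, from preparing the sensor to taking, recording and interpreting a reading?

Pair end-tidal CO2 with a blood gas in each patient, then use that gap to estimate PaCO2 while their condition stays stable. The usual gap is 2 to 5 mm Hg, but pneumonia can widen it to 10 to 20 or more.

- Prepare the sensor. Let it warm up, fit a clean adapter, and zero it as the manufacturer directs, away from exhaled breath. Mainstream sensors suit heated humidification, while sidestream is lighter but needs a water trap and blocks more easily.
- Fit it between the tube and Y-piece, with mainstream windows vertical or the sampling port uppermost to keep secretions out. Placing it on the ventilator side of a filter protects it but can lower readings slightly, so be consistent.
- Check the trace. Look for a zero baseline and a clear plateau, and exclude a cuff leak. A steep slope or missing plateau makes the estimate unreliable.
- Take the paired reading. Wait 20 to 30 minutes after ventilator changes, suctioning or turning, then average a minute of ordinary breaths as the blood is drawn. Exclude coughs, sighs and breaths after holds.
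- Record both values and the gap, with time, tidal volume, rate, PEEP, FiO2, position, temperature and blood pressure. Chart end-tidal CO2 hourly and set alarms about 5 to 10 mm Hg either side.

If PaCO2 is 48 and end-tidal is 36, a later reading of 40 suggests about 52. A rise usually means less ventilation or more CO2 production. A fall can mean more ventilation, but also a leak or poorer lung perfusion, when PaCO2 may actually be rising, so never reduce ventilation on that reading alone. Sudden loss of the trace needs an immediate airway and pulse check.

For a spot check in a haemodynamically stable patient making no breathing efforts, set a 4-second expiration (rate 10, I:E 1:2), hold at end-inspiration for 10 seconds, read the first exhalation, then restore the settings. Alveolar gas mixes and slow regions empty, so add no gap. The reading runs slightly above PaCO2, give or take about 7 mm Hg, so it cannot exclude hypercapnia. This is not well established, so check it against your gases first, and avoid it in severe ARDS or brain injury.

Repeat the gas at least daily, and after significant ventilator or circulatory changes or an unexplained shift above 5 mm Hg. If the gap keeps changing, consider transcutaneous monitoring. Where tight control matters, as in brain injury, use an arterial line.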